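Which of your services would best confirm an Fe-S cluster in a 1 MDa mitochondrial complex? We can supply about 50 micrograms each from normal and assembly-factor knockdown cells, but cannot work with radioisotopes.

ICP-MS for iron and zinc is the best fit, ideally coupled to size exclusion to show that iron elutes with your complex. Your 50 micrograms is about 50 pmol, so one cluster means only 6 to 11 ng of iron. That is measurable with clean handling, but too little for Mössbauer and marginal for EPR.

Please send matched buffer blanks and mock purifications in metal-free tubes, without EDTA, ideally with three independent preparations per condition. Ferritin is a major contaminant to exclude, so reserve a few micrograms for proteomics, which also checks that the knockdown complex is intact.

Iron loss after knockdown would support a cluster, but flat or higher iron wouldn't exclude one. Depleting core factors such as ISCU overloads mitochondria with iron that may copurify. Carryover varies, so check lysate and mock purifications from knockdown cells too. If it's high, deplete the cluster-ligating subunits instead.

Before submitting, take a microvolume UV-visible spectrum of the concentrated sample, since a shoulder near 420 nm adds independent evidence.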